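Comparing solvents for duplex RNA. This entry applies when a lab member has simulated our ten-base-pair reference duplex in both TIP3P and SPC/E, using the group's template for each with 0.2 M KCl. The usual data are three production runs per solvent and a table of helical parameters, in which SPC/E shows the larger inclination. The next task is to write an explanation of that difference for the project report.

Equal salt concentration does not mean equal binding, because each water model brings its own ion parameters.

1. Rerun each water with the other's ions, since the original comparison changed both at once.
2. Keep box size and ion numbers fixed, because they also affect binding.
3. Count K⁺ within about 3.5 Å of RNA, because the SPC/E set usually adds major-groove and phosphate contacts.
4. Average the two ion-driven inclination shifts, and credit water only with the remaining gap. Ions are the likely main cause, provided contacts and inclination both follow them beyond replicate scatter.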